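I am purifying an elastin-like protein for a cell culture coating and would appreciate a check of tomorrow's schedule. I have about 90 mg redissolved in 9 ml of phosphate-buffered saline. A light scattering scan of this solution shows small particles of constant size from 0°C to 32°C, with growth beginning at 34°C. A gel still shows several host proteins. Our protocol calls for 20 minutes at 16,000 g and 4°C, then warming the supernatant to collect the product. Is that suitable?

Yes, run the protocol as written. The length of a cold spin becomes a concern when an elastin-like protein is already beginning to aggregate at the temperature of the centrifuge. In that case, extra minutes carry more product into the discarded pellet. Your scan, taken in the actual buffer at the working concentration, puts the onset 30°C above the spin temperature. A few degrees of rotor warming will not close that gap, so cutting the time should save little product and could leave more debris behind.

Chill the sample until the product has fully dissolved, then spin for the full 20 minutes at 16,000 g and 4°C. Transfer the supernatant without disturbing the pellet. It should contain nearly all of your 90 mg, apart from ordinary handling losses.

Next, warm it beyond its transition until the cloudiness stops increasing, and centrifuge in a rotor held at that temperature. Redissolve the pellet in cold buffer and run a gel alongside the starting material. If the host bands remain too strong for your coating, repeat the cycle.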